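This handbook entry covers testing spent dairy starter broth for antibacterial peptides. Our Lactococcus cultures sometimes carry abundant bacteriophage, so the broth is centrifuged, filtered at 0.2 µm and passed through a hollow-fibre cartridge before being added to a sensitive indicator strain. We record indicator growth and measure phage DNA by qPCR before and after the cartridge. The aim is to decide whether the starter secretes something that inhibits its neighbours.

A quick reading could credit a peptide with killing caused by phage. Cartridge ratings are nominal, and even 95% removal can leave enough phage to clear a culture as thoroughly as untreated broth.

1. Pass about 10 ml through descending cutoffs, concentrating tenfold and feeding each permeate onward, because particle diameter cannot establish clearance.
2. Restore fractions to the starting volume with sterile medium so that they can be compared.
3. Calculate log10(feed/permeate) from qPCR concentrations, then multiply permeate concentration by the volume added per well. The remaining dose is what the indicator experiences.
4. Count SYBR Gold-stained particles on 0.02 µm filters, since residual signal may represent more than free DNA.
5. Test every fraction, feed and medium for plaques on the indicator. This step decides the matter because it measures infectivity.
6. Choose the largest cutoff giving no plaques, since tighter membranes may cost peptide. Refilter or go lower if plaques persist.

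Cutoffs do not transfer reliably between viruses. Validate directly filtered broth too, and report the detection limit.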